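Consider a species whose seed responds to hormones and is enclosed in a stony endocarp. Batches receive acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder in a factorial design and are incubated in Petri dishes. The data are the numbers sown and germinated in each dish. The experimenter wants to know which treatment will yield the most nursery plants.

Each count arises from n seeds with success probability p(t, s), where t is the treatment and s is the setting. Write

logit p(t, s) = baseline + a(t) + b(s) + c(t, s).

Picking the dish winner assumes that the interaction c is too small to change the order. Dish data contain only one setting, so they cannot check this.

Now consider what determines p. GA must reach the embryo. A dish allows prolonged contact, but irrigation may cut that contact short, making scarification necessary. Likewise, IBA powder may encourage mold only under constant wetness. Either effect could make c large enough for GA alone to fail in soil while a losing combination succeeds. The procedure follows from this.

1. Take doses from the dishes, but inspect every combination. Acid that helps with IBA and hurts without it can average to zero.
2. Measure p in production containers with ordinary soil and watering. Include untreated seed, each component singly, acid plus GA, and all three. The last two groups reveal whether IBA adds anything.
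3. Allow about 70 seeds per group. The standard error, √[p(1 − p)/n], is then at most about six percentage points for independent seeds, enough to expose large differences.
4. Since acid degrades hormones, scarify first, for a time calibrated to the species, then neutralize, wash and dry. Soak in GA, drain and dry. Since soaking removes powder, add IBA last.
5. Record live seedlings for two months or more, because emergence lags dish germination by weeks.
6. Fit the binomial model above and select on the soil probabilities. If nothing germinates, test viability before interpreting anything.

If sowing cannot wait, prefer existing soil evidence. The mechanisms here are hypotheses, and support for reversal is limited to one species and site. Some seed needs only acid, which step 2 would reveal.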